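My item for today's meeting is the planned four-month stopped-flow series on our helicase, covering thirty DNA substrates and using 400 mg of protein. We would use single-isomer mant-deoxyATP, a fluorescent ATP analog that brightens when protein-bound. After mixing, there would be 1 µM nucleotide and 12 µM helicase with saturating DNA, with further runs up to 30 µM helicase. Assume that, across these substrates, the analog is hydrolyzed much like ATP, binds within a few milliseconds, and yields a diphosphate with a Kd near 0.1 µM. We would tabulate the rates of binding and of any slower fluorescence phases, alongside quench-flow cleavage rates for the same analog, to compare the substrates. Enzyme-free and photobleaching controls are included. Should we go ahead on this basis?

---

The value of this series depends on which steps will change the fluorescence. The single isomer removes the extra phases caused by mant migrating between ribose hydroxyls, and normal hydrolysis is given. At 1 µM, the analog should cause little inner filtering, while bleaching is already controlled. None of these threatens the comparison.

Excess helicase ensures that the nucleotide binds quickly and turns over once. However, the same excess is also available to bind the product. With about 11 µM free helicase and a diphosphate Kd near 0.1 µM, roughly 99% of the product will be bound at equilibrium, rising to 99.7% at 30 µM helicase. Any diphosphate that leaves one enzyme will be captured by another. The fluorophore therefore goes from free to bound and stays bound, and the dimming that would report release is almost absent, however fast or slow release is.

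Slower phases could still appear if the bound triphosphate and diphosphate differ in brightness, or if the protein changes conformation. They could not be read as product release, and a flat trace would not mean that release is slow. That would matter if release were among the quantities sought, but the proposed table lists binding, slower fluorescence phases and cleavage. For those, keeping the product bound is an advantage. A weakly held diphosphate would dim as it formed, subtracting from any brightening caused by a conformational change. A Kd near 0.1 µM against 12 to 30 µM helicase removes that complication, and it is stated to hold across the substrates.

Any slower phase should thus report events within the complex. The planned concentration range will help distinguish these from binding, since a first-order step approaches a constant rate as helicase rises. Quench-flow with the same analog then shows whether the phase precedes cleavage, keeps pace with it or follows it. Tabulating observed rates requires no firmer assignment than that.

The remaining practical point is that binding within a few milliseconds approaches the instrument's dead time, especially at 30 µM. The lower concentrations will give the best estimates, and unresolved rates can simply be reported as lower limits. The slower phases benefit from binding being over so early.

The series should go ahead as written, with all thirty DNA substrates, the chosen analog and the existing controls. It can be expected to give a sound comparison of the steps it sets out to measure.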